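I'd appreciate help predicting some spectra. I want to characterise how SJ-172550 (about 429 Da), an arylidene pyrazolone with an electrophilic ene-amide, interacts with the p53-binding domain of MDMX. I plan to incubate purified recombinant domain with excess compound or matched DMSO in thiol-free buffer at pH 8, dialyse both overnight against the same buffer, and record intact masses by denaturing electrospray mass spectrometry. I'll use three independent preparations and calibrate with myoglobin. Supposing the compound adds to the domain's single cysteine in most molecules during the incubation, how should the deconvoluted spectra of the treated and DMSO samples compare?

Let's draw the reaction first. The cysteine thiolate adds to the arylidene carbon with no leaving group, so the adduct weighs about 429 Da more than the protein.

Will it survive until we measure it? The adduct retains an acidic proton on the pyrazolone, and expelling the thiolate restores extended conjugation, so this kind of Michael addition reverses readily at pH 8. Excess compound keeps the cysteine occupied, but dialysis removes that excess and carries away whatever dissociates. To retain most of the adduct overnight, we would need a half-life approaching a day or very efficient rebinding. For this acceptor, with its modest affinity, minutes to hours is a more plausible rough estimate. Omitting thiols does not prevent the elimination.

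So we should expect the two spectra to look essentially alike, both dominated by unmodified protein, with at most a small +429 Da peak in the treated sample. That would not rule out covalent binding.

To see the adduct, we should take an aliquot before dialysis, acidify it to slow reversal, desalt it quickly and measure immediately. A +429 Da peak there that disappears after dialysis would support reversible covalent addition.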